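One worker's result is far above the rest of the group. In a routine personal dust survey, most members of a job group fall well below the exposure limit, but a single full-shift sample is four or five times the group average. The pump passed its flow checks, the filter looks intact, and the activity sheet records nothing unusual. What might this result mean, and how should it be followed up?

Treat it as a real exposure unless you find evidence otherwise. Dust results are usually roughly lognormal, so an occasional value four or five times the average can be part of the group's normal spread. A short dusty task, such as sweeping, clearing a blockage or using compressed air, is the likeliest explanation and often goes unrecorded. Next comes a consistent difference in that person's technique or local extraction. Less likely are contamination of the sampler and a weighing or transcription error.

Check the weights, run time and blanks first, and look at the filter under magnification for coarse particles. Then talk the worker through the shift, without blame, while they still remember it, and watch the job, ideally with a real-time monitor.

Resample that person on about three shifts alongside a colleague or two. If they stay high, assess them separately and fix the task or workstation. If high results move between people, look for a shared intermittent job. If all are low, an occasional event remains possible, so keep the original in the dataset unless you can show it was invalid.

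Judge the group by its estimated 95th percentile against the limit, since the average can hide overexposure. If this sample is near or above the limit, improve controls or provide a suitable respirator while you investigate.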